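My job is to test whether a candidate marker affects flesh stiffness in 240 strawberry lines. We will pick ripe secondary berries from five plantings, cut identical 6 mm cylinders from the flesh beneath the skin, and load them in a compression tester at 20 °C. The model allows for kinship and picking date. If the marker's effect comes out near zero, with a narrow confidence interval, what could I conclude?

A null from one mechanical reading makes me ask what went into it, since layers that respond differently can mute or cancel each other. That is the suspected reason why compressing intact strawberries can miss loci found by scoring skin and flesh separately by hand. Some markers even push those two tissues in opposite directions.

But skin can only offset flesh if both are under the probe. My cylinders have no skin, and their fixed dimensions also keep berry size out of the loading geometry. I will be measuring the very tissue I am asking about.

I could therefore conclude that the marker has little or no association with flesh stiffness in these lines under these conditions. I'll run the test as planned and report the estimate with its interval.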